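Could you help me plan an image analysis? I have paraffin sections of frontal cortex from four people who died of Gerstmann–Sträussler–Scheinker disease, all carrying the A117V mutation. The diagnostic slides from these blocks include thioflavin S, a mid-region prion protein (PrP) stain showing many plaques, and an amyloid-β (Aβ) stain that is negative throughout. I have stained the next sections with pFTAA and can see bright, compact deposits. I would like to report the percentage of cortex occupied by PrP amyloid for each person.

You can threshold the pFTAA images and measure their area in the ordinary way.

The time to worry is when the dye fails to mark the cores. In F198S cerebellum, pFTAA and HS-84 can leave true PrP amyloid dark while lighting a surrounding rim that is probably Aβ. Your material is A117V neocortex, where both dyes label plaques, and your blocks show no Aβ to supply a competing signal.

Here is how I would proceed.

1. Look at the diagnostic slides beside the new ones, and confirm that the bright deposits correspond to the thioflavin-positive, PrP-positive cores. The evidence for any one variant is limited, and this routine look needs no new staining.
2. Check your usual positive control, and use an unstained section to recognise autofluorescence, especially lipofuscin.
3. Outline the cortical grey matter, leaving out folds, tears and large vessels. Scan all of it or sample fields on a regular grid. Choosing fields for their striking plaques would inflate the result.
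4. Acquire every image with the same illumination and exposure, avoiding saturation.
5. Choose a threshold that follows the edges of the cores, apply the same rule to all four people, and inspect the masks for debris.
6. Calculate amyloid load as 100 × confirmed core area / sampled cortical area. Sum the areas across fields before dividing, so that you obtain one value per person.
7. If you also measure the PrP antibody signal, report it separately, because it includes diffuse deposits that are not amyloid.

There is no need to change dyes or subtract rims here. State the variant and region in your methods, and run a fresh pilot if you later extend the work to other material.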